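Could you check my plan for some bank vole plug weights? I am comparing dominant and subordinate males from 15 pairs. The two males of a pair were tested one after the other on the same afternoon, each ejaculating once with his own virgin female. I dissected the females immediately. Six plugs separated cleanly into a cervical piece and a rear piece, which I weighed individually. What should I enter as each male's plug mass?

A plug forms when a male's seminal secretions coagulate in the vagina, and it can come apart before or during recovery. Whose material the pieces contain depends on who ejaculated into that female.

When two males mate with the same female, a tidy break can mislead. The cervical piece may hold protein from both, with only part of the second male's deposit behind it, and weighing then gives neither male's mass. Each of your females, however, was a virgin who mated with one male. Everything in her plug is his, wherever it broke.

Go ahead and assign the weights directly. For the six divided plugs, use plug mass = cervical mass + rear mass. For the others, enter the intact weight. Keep all six in the analysis, with a note that they came out in pieces, and handle them just as you did the whole plugs.

Then compare dominant and subordinate males within pairs, for example with a paired t-test if the differences are roughly normal. You need no isotope labelling, proxy measure or further matings.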